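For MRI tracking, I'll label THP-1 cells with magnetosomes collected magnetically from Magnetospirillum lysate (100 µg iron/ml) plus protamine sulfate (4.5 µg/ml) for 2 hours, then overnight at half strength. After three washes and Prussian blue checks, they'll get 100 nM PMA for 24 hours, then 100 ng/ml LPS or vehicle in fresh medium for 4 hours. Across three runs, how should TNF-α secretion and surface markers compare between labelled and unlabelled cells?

Think about what your THP-1 cells meet first. Magnetospirillum is Gram-negative, and magnetosomes pulled from its lysate will carry outer-membrane LPS and lipoproteins unless further purified. At 100 µg iron/ml, contamination of just 0.01–0.1% of the iron mass gives 10–100 ng/ml LPS. This LPS may be less potent than that of E. coli, and protamine binds some, but neither is likely to silence a crude preparation.

Within hours, the cells should therefore be signalling through TLR4 and TLR2 and releasing TNF-α. Overnight, that burst subsides and feedback inhibitors such as IRAK-M and A20 build up, producing endotoxin tolerance. Your washes discard the early TNF-α but leave the altered state and the ingested material, while Prussian blue shows only successful uptake. Tolerance can last for days, so 24 hours in PMA is unlikely to reset it. Your LPS challenge is then a second exposure for labelled cells and a first for unlabelled ones.

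The iron itself could also alter signalling. However, membrane-wrapped magnetite dissolves slowly, so over two days its effect is probably small beside that of the bacterial material.

I expect labelled cells to secrete substantially less TNF-α after LPS than unlabelled cells, with equal or somewhat higher secretion in vehicle. Surface markers will probably differ even without the challenge, with CD54 likely raised and less further induction by LPS, although the direction for CD14, CD86 and HLA-DR is less predictable. All three runs could agree and still wrongly suggest that iron labelling suppresses inflammation. Before proceeding, measure TNF-α in the overnight labelling medium and assay the particles for endotoxin with a spike-recovery control. Then purify them further, and compare them with endotoxin-free iron oxide plus protamine and with an iron-free LPS pretreatment to separate the effects of iron and tolerance.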